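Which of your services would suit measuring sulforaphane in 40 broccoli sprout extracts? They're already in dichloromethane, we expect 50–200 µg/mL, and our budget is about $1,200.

I'm an AI assistant and can't run samples, but the service to request is reversed-phase HPLC-UV against a sulforaphane standard. It has ample sensitivity for 50–200 µg/mL. Your budget allows $30 per sample including setup, so try a university core facility first, as commercial method development could use all of it.

The dichloromethane needs replacing before injection, and doing that yourself should save money. Evaporate 200 µL under gentle nitrogen at no more than 30 °C, stopping as soon as it is dry. Redissolve in 100 µL of acetonitrile, add 300 µL of water and filter, giving 25–100 µg/mL.

A good starting method uses a 150 × 4.6 mm C18 column, 20–30% acetonitrile in water at 1 mL/min, 10 µL injections and detection at 202–205 nm, with a strong acetonitrile wash after each run. Ask for calibration from 5 to 150 µg/mL, a blank, a few duplicates and a spike taken through the solvent exchange. Allow roughly 20 instrument hours, and check whether the quote includes the standard.

Have the lab try two extracts first, because many plant compounds absorb at that wavelength. If the peak can't be separated cleanly, LC-MS is the better choice, though usually dearer. If quotes are too high, ask about self-service HPLC rates.

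GC-MS would avoid the solvent exchange, but sulforaphane can decompose in both the inlet and the column. Ask for a 225 °C inlet with a 20:1 split, and an oven hold at 150 °C until it elutes. Losses vary between setups, so have the lab validate the method down to 50 µg/mL and check a standard for the breakdown product, 3-butenyl isothiocyanate. A sharp early peak indicates inlet breakdown, while an easily missed hump just before sulforaphane indicates column breakdown.

Meanwhile, store the extracts at −20 °C or colder in glass with PTFE-lined caps. Mark the liquid levels, since any evaporation will inflate your results.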